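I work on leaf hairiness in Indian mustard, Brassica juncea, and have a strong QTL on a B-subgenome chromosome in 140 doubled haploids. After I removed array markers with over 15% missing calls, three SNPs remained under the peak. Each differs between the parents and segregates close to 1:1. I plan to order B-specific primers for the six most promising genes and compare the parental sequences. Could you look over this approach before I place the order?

Hold the order until you know that both parents carry this B segment. In an allotetraploid, it could have been replaced by a second copy of the A version. Your probes might then report A as the other allele and still segregate 1:1. Truly B-specific markers would fail in half the lines, so your filter would have removed them.

1. Sort the raw calls by physical position. Look for consecutive markers missing in one parent and the same half of the progeny. Three working SNPs do not rule out a loss.
2. Score any such block as present or absent, and compare hairiness between the groups.
3. Make primers that bind both subgenomes around bases distinguishing them, and Sanger sequence each parent's product. Mixed peaks there indicate both copies, while A alone suggests B is gone. An empty lane from specific primers would be ambiguous.
4. If B seems absent, obtain roughly tenfold long-read coverage and exclude secondary alignments. Relative to chromosome averages, B and A depths near zero and two indicate replacement, while zero and one indicate deletion.

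How often good markers hide this is unknown. If neighbours call normally and both copies are present, order your primers.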